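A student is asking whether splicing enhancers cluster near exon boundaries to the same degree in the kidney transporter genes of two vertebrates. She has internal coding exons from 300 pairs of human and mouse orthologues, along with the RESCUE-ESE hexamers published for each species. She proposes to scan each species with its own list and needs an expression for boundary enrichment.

Match counts depend on both the exons and the list. Separate lists therefore mislead when one favours codons that boundaries avoid, as the C-rich zebrafish list does. Here the species are human and mouse, whose lists are both A-rich and agree with their boundary amino acid trends, so her plan stands.

A segment of L bases offers L − 5 hexamer windows. Density is thus total matches divided by total windows. The core supplies the background, so enrichment is flank density divided by core density. She should calculate this at each exon end and compare the species directly.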